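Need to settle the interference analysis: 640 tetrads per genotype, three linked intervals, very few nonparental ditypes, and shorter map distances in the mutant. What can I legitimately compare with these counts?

You can compare map distances and test for interference within each genotype, but 640 tetrads will probably reveal only a large difference in interference between them. I'd base the analysis on crossover coincidence in adjacent intervals, which doesn't depend on rare nonparental ditypes (NPDs).

- For map distances, report parental ditype (PD), tetratype (TT) and NPD counts with Perkins distances and standard errors. Stahl Lab Online Tools does these calculations. Exclude tetrads from an interval if either marker shows gene conversion.
- For interference within a genotype, split tetrads by whether the reference interval has a crossover (TT plus NPD) or not (PD). Divide the neighbouring interval's map distance in the first group by that in the second. This is the Malkova ratio, and values below 1 indicate interference. Test the two-by-two table of crossover presence with Fisher's exact test. You have two adjacent pairs, and reversing the reference isn't independent evidence.
- Between genotypes, bootstrap whole tetrads to get a confidence interval for the difference in ratios, or test the genotype by reference crossover interaction in a logistic regression. Significance in wild type but not in the mutant doesn't establish a difference.
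- Treat NPD ratios as supporting data. With 640 tetrads, you expect only about four NPDs in a 10 cM interval without interference, and about one at 5 cM, so even zero can be uninformative.

Shorter maps don't themselves imply weaker interference. The expectations account for each genotype's crossover frequency, but you lose power: halving both distances quarters the expected double crossovers.

Before scoring more, multiply the two intervals' crossover fractions by 640 to get the expected number of doubles. With 25 expected, you can usually detect a halving, whereas with six you can't. If the mutant's confidence interval covers both the wild-type value and 1, report reduced crossing over with interference unresolved. Include spore viability too, since four-spore-viable tetrads can favour meioses with more crossovers.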